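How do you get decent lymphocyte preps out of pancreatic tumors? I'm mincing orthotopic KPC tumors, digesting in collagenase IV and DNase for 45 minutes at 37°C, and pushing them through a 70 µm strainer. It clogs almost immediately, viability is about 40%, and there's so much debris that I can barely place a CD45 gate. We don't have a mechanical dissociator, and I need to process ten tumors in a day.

Your likeliest problem is damage during digestion from attached pancreas and necrotic tissue, which release proteases and sticky DNA. Trim both away, keep tumors in cold medium, and use only 200 to 300 mg each, since overloading also causes clogs.

Mince to 1 mm and digest in 5 mL RPMI with 2% FBS, 1 mg/mL collagenase IV, 0.1 mg/mL DNase I and 0.5 to 1 mg/mL soybean trypsin inhibitor. Shake at 37°C for 25 to 30 minutes, pipetting with a wide bore tip halfway. Quench with cold buffer containing serum and 2 mM EDTA, then pour through wetted 100 and 70 µm strainers without grinding the residue. If fibrous pieces remain, give only those another 15 minutes in fresh enzyme.

For debris, resuspend in 40% Percoll over 80% and spin at about 800 g for 20 minutes at room temperature, brake off. Collect the interface, and gate CD45 against viability dye before tightening scatter. CD45 magnetic beads are better for small samples or when you also want myeloid cells.

Ten tumors are manageable as two staggered batches of five. First, run half a spleen through the digest. If those cells die too, shorten the incubation or change collagenase lot. KPC tumors are often poor in T cells, so expect modest yields even from a clean prep.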